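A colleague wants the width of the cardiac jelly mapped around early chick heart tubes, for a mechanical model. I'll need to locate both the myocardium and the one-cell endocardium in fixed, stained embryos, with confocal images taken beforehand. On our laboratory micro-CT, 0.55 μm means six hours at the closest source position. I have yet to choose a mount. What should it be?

I'm measuring the distance to a very thin boundary, and doing it slowly, next to hardware that runs warm. If a measuring device heats a pliable thing, the boundary can move while it is being located. Because that movement is within the sample, lining up the frames won't remove it.

Here the endocardium could smear or fall inward, as thin membranes can in submicron scans, probably under radiant heat. Inward collapse would make the jelly look locally too wide, and my colleague would model an asymmetry that the embryo never had.

The mount should therefore carry its own heat shield. I'll use a 4 mm straw with a few layers of reflective Mylar fitted closely over the heart's level, anchored out of view and tested through one revolution. Inside, the embryo will sit in just-melted cocoa butter, left to set. Its crystals shouldn't confuse my boundaries, as it scans as an even grey. I don't know how much the film will gain me, and it can't prevent shrinkage during preparation, so I'll compare each lumen with its confocal image before handing over any widths.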